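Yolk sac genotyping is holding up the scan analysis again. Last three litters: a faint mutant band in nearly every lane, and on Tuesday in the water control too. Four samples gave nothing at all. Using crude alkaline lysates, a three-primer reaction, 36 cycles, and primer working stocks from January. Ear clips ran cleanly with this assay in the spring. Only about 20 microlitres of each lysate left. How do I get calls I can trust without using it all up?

This is most likely mutant PCR product contaminating a reagent or your setup area, with 36 cycles bringing up the traces. Freeze the lysates and treat all three litters' calls as provisional.

- Replace the water, mix, primer dilutions and lysis buffers. Use filter tips, a bleached bench and pipettes that never handle PCR products.
- Test at 30 to 32 cycles on known wild-type and heterozygous ear clips, three water controls and a lysis blank. If the water still gives bands, order new primers.
- Once controls are clean, dilute 2 microlitres of each lysate 1:5 and run 2 microlitres in duplicate. Separate wild-type and mutant reactions avoid competition between products.
- Try the four failures at 1:10 and 1:50, since excess yolk sac often inhibits PCR. If they stay blank, spike in control DNA. Amplification then suggests too little template, while another blank means inhibition, so clean up an aliquot.

If faint bands persist only in embryo samples, the lysates contain either stray product or, if the mothers carry the allele, maternal tissue. Primers outside the original amplicon will ignore stray product, but maternal contamination calls for fresh embryo tissue. Take a tail tip after scanning, using a fixed-tissue extraction kit and a short amplicon.

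Accept calls when duplicates agree and hets match the control's band balance. Meanwhile, you can analyse the scans blind.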